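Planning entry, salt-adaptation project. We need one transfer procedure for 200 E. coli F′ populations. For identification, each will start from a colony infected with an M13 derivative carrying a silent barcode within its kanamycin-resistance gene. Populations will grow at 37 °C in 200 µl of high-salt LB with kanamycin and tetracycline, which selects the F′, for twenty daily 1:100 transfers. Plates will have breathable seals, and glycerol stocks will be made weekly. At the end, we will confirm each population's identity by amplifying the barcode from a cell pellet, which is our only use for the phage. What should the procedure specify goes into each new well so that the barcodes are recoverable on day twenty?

A founding population and its day-twenty descendant are separated by about 133 generations, and the barcode must persist through all of them. M13 does not lyse its host. Its genome replicates inside the cell as a multicopy circle and passes to daughters, so transferring cells transfers the barcode. Free phage need neither survive nor infect anything for a pellet to contain template.

Carriage has a cost, and cured cells would ordinarily gain ground, but kanamycin removes them. Selection may instead favour shortened phage genomes that no longer make particles. This could happen in every population, yet it would not defeat identification, because the barcode lies within the very gene that must be retained. Being silent, it is under little pressure to change, and an occasional point mutation would rarely obscure it.

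High salt or adaptation might also reduce F pilus production, even while tetracycline maintains the F′. That would matter if the marker had to infect fresh hosts daily, but established intracellular replication does not require pili. Adding fresh hosts would, moreover, dilute the lineages whose adaptation is being studied.

Movement between wells is the remaining concern, since all populations share the same resistances. A stray phage particle, however, meets cells that are already infected and largely resistant to superinfection, and its barcode is vastly outnumbered in the pellet. Takeover by stray cells is the ordinary hazard of plate passaging, and is what the final barcode check would reveal. Washing away phage each day would add handling without improving recovery.

Specify 2 µl of the previous day's mixed whole culture into 198 µl of fresh high-salt LB containing kanamycin and tetracycline. Nothing else needs adding. The barcodes are very likely to be recoverable from cell pellets on day twenty.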